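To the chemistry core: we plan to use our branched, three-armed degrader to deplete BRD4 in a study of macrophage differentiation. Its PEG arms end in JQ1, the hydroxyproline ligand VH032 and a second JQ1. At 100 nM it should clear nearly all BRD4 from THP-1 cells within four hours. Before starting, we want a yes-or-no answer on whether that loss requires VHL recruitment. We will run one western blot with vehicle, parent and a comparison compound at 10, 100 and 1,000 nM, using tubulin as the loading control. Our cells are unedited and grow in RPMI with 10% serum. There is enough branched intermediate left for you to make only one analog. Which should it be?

The molecule has two arms that bind BRD4 and one that binds VHL, and the question concerns only that last contact. With one analog, I want to remove VHL binding while disturbing as little else as possible. Altering one JQ1 would test valency, and altering both would test target engagement. Deleting VH032 would remove recruitment, but would also change size and permeability. Inverting the hydroxyl-bearing carbon of the hydroxyproline should spoil VHL binding while preserving nearly everything else.

Could that epimer mislead me across these doses? At 10 nM the parent may degrade only partly, which would narrow the contrast without reversing it. At 1,000 nM it could saturate BRD4 and VHL separately, so that degradation weakens and the two compounds look alike. Any residual VHL binding by the epimer, or contamination with parent, would also matter most there. The 100 nM lanes, where near-complete loss is expected, should be the most informative, with the others bracketing them.

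Two linked JQ1 groups might bridge bromodomains and destabilize BRD4 without VHL. The epimer keeps both, however, so it should reveal that route by causing loss itself. It will also still inhibit BET proteins, but four hours is short for differentiation or cell death to remove most BRD4 or shift tubulin much. A much longer exposure would blur that distinction.

The epimer could enter cells somewhat differently, or bind serum differently, but one inverted center on such a large molecule seems unlikely to erase activity across a hundredfold dose range. I see no need for edited cells to answer this question.

I would make the cis-hydroxyproline epimer of the VH032 arm, leaving both JQ1 groups and the linkers unchanged, and confirm its diastereomeric purity before use, since one percent parent would supply 10 nM at the top dose. If the parent clears BRD4 at 100 nM and the epimer spares it, read that as yes, while comparable loss with both means no. I am quite confident this is the right analog.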